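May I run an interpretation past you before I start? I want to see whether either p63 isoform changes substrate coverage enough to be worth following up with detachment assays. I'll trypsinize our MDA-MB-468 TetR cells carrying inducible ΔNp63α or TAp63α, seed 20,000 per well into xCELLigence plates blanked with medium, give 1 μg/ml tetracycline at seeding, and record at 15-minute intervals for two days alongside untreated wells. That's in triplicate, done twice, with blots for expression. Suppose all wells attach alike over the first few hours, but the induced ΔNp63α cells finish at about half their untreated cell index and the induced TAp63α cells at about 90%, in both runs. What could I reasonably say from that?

Cell index measures how much cells impede current at the electrodes, so it combines the number attached, their spreading and the closeness of their contact. A halving could reflect detachment, rounding, slower proliferation or death. With a doubling time of roughly one to two days, strong growth arrest alone could account for much of the gap. That would undermine a claim of weakened adhesion, but it matters little for a coverage screen, since all of these routes reduce effective coverage and the follow-up can separate them.

Tetracycline itself is another possible contributor, because untreated wells lack the drug as well as the induced protein. However, 1 μg/ml is a routine, generally tolerated dose, and the TAp63α cells receive it in the same background while losing only about 10%. Explaining the halving this way would require an unlikely sensitivity peculiar to the ΔNp63α line.

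The similar early traces support comparable seeding and starting condition. They say little about whether either isoform affects initial attachment, since p63 and its downstream products take hours to accumulate after induction at seeding.

Provided the blots confirm induction of both proteins, it is reasonable to say that inducing ΔNp63α reduced cell index by about half at two days in both runs, consistent with substantially reduced substrate coverage or contact, while inducing TAp63α had little effect at the level expressed. That makes ΔNp63α worth following up with detachment assays. Counting attached and floating cells, with viability for each fraction, will show whether live cells are letting go or whether slower growth or death explains the difference.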